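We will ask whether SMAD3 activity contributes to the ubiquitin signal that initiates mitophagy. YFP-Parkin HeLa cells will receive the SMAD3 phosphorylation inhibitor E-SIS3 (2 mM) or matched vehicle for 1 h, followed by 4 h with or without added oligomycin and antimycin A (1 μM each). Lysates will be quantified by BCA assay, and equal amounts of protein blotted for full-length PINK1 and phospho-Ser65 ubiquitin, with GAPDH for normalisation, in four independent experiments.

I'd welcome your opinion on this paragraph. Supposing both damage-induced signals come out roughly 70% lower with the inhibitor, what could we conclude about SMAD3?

My eye goes first to the concentration. SIS3 is normally used at roughly 3 to 10 μM, so 2 mM is at least 200 times the usual dose. That is about 1 mg/mL of a hydrophobic compound, which I would expect to precipitate in medium. Whatever stays dissolved could disturb membranes and other kinases. Even a 50 mM stock would bring 4% DMSO, and matching the vehicle controls only for the solvent.

Could sick cells account for a 70% fall? At a few micromolar for five hours I would doubt it, but at this dose it is quite plausible. PINK1 must be freshly translated to accumulate after depolarisation, so a general loss of translation or ATP would lower it well before cells detach. Equal protein loading and long-lived GAPDH would hide that. I also can't count phospho-Ser65 ubiquitin as independent confirmation, because PINK1 produces it and the two would fall together.

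So I would conclude only that this treatment suppresses PINK1 accumulation and signalling, most likely nonspecifically, and nothing about SMAD3. I would first check whether 2 mM is a slip for 2 μM. Then I would titrate roughly 1 to 10 μM, confirming reduced SMAD3 phosphorylation alongside preserved viability and protein synthesis. If the decrease persists there, and SMAD3 depletion reproduces it with rescue on re-expression, I would accept that SMAD3 contributes to the signal.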